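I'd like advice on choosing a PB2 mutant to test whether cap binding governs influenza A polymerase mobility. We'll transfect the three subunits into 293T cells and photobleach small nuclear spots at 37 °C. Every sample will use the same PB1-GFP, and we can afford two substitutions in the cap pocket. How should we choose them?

Most people would worry about GFP's bulk, but all your samples carry the same tag. The weaker point is asking a structural change to remove exactly one function. Parts do double duty, so an unintended loss gets added to the intended one. Shortening a protein's docking site for its partner 14-3-3, for example, also impairs the phosphorylation needed for docking, exaggerating the apparent affinity loss in cells.

Your vulnerable second function is association with host RNA polymerase II (Pol II). F363A forms trimers but largely loses that association, probably explaining part of its fourfold faster movement. Used alone, it would inflate the role of caps.

Choose by measurement. Pull candidates down through PB1 and require wild-type amounts of endogenous Pol II per complex. Start with F404A, which retains Pol II and normal mobility, and add H357A/E361A, which is untested for both. Reports conflict on whether F404A is defective, so verify loss of cap binding and cap-dependent transcription in each before interpreting unchanged mobility.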